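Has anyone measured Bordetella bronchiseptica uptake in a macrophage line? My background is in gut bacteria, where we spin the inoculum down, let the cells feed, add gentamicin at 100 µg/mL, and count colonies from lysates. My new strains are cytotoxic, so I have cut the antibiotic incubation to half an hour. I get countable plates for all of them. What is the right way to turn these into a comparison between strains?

The natural first move is to divide recovered colonies by input and compare percentages. That works only after you have shown that the bacteria outside the cells are dead. With this species, true recovery can be as little as 100 per million added. If the drug spares just one in a thousand, another 1,000 per million remain alive, and washing will miss the adherent ones. Different strains can then look alike.

For a half-hour exposure you may need ten times your present dose, around 1 mg/mL. That recommendation rests on little evidence, so check each strain yourself. Put a full inoculum into assay medium alone with twofold drug steps from 0.25 to 2 mg/mL. After 30 minutes, wash and plate all of it. Use the smallest dose that dependably produces zero colonies.

Then redo the infections without spinning, starting at about 100 bacteria per macrophage for an hour. Spinning brings on cell damage faster, and leaky cells let gentamicin in, so your most toxic strain could appear the least ingested. Once lactate dehydrogenase release matches uninfected controls, go ahead and compare percentages.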